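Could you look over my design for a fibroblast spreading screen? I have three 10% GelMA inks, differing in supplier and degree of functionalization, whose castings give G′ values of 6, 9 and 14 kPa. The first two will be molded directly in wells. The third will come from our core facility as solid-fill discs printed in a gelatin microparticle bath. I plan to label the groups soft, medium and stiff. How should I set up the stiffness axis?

Each modulus you have arose from ink curing undisturbed in a mold. The facility's discs will cure among gelatin particles, which probably lodge inside and leave pores when they melt. That can cut G′ more than tenfold despite solid fill, outweighing the differences among your inks. Your "stiff" group may well be the softest by far.

1. Divide 14 kPa by 15 to 20 and pencil in 0.7 to 0.9 kPa, possibly lower. A routine allowance for dilution and voids would misleadingly suggest nearly 5 kPa.
2. Make all three groups by one route, or make every ink both ways, so that ink and fabrication are not confounded.
3. Build the axis from measurements of finished discs. Test about three separate print runs after bath removal, with matching castings, at 37 °C, 1% strain and 0.1 rad/s. Do this for each printed ink, because my divisor is only a rough guide with little evidence behind it.
4. Repeat the measurements during culture, since gels with vigorously growing cells can soften within a week.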